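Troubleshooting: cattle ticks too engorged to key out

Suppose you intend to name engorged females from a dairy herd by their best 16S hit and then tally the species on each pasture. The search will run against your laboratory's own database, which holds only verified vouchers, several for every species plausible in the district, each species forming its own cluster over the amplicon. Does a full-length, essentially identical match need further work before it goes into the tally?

A hastily accepted hit can put a tick under the wrong species, even at 100% identity. That happens when the matching record carries a name at odds with its sequence, or when the true species is absent from the database. Searches open to either problem call for a tree of independently identified references covering all the candidates.

Here, every entry is a verified voucher, no plausible species is missing, and the amplicon separates them all. Another tree would repeat what is already established. Take the top hit and enter that species in the tally.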